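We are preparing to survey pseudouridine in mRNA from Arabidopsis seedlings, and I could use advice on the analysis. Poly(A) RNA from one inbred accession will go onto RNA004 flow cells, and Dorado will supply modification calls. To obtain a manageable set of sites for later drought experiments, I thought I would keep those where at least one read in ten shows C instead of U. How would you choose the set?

Choose sites by Dorado occupancy corrected against unmodified RNA, without insisting on C calls. In synthetic RNA, some fully modified positions miss your one-in-ten threshold although Dorado detects them, and your plant RNA will be read by the same chemistry.

Prepare an in vitro transcribed seedling library and analyse it identically. Outcomes vary from lab to lab, so compare both signals with this control at several independently known, highly modified Arabidopsis sites with 20 reads or more. Where Dorado is strong and mismatch weak, discard your threshold. If mismatch stands well clear of background, count it as additional evidence. If both are weak, test a synthetic standard before ruling sites out.

Next, mask your accession's variants and require 20 reference-matching reads. Calculate the proportion called modified, also reporting it with C reads counted as modified where those are common. Subtract the control's false-positive rate for each site's centred 9-mer. Carry sites reaching 20% into the drought experiments, giving priority to any with chemical mapping support in seedlings.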